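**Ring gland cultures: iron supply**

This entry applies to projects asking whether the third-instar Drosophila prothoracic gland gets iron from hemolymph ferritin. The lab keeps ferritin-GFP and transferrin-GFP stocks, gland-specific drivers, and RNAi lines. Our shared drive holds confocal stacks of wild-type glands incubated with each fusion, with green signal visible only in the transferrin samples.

1. Treat missing GFP as inconclusive. Ferritin carries roughly 1,000-fold less label per iron atom than transferrin, and tagging may obstruct uptake.
2. Use AGBE-knockdown glands, because they are iron-starved but traffic normally.
3. Culture them with hemolymph for 24–48 hours. Lower red fluorescence and Alas transcript than in medium alone indicate iron delivery.
4. Compare iron-fed, chelator-fed, and validated transferrin-1 knockdown donors, plus free iron, to separate the sources. Rescue indirectly implicates ferritin if it requires iron feeding, survives transferrin loss, and is not mimicked by free iron.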